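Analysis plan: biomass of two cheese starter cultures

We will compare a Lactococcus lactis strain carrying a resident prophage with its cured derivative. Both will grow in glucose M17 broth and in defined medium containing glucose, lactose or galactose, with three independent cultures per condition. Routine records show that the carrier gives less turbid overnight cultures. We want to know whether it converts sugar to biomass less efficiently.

The main analysis will establish whether biomass never formed or formed and was lost, which overnight OD cannot show. E. coli K-12 carrying the O104:H4 outbreak Stx2a phage can grow normally in plain LB, then fall to roughly 10-30% of its parent's final OD, apparently by spontaneous induction. That evidence is narrow, and lysogens of another Stx2a phage, 933W, can release no detectable phage. We will therefore assume neither a crash nor its size in Lactococcus.

1. A pilot will pair a growth curve with a measurement of uninduced phage release. The curve will set sampling times, because titers alone cannot show whether OD falls.

2. Each culture will be followed for 24 hours. We will report doubling time, peak OD, final OD and fractional loss, defined as 1 − final/peak. Where rich-medium carryover produces two growth phases, we will fit the second.

3. For every medium, we will assay a phage gene and a chromosomal reference by qPCR in the exponential starter and the final whole culture. Samples will not be pelleted, since that would discard released phage.

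4. We will compute ΔCt = Ct(phage) − Ct(reference), followed by ΔΔCt = ΔCt(final) − ΔCt(starter). The fold increase, 2^(−ΔΔCt), will be treated as semi-quantitative.

5. Declining OD together with a large copy increase will count as support for induction, although it will not identify the trigger.

6. Across the defined media, we will ask whether growth defects track copy increases. Defects that do not will support a separate metabolic cost. Both effects may occur in one strain.

7. Colony PCR will establish whether survivors retain the prophage, and viable counts spanning any decline will check for cell death.

Conclusions about sugar use will be drawn only for media with both a complete curve and a copy ratio.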